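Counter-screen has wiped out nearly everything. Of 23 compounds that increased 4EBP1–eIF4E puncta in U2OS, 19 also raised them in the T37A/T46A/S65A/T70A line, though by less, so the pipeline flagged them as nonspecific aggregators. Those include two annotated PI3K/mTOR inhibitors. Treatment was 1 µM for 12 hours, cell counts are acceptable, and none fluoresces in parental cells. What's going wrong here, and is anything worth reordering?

Your counter-screen is probably discarding real hits, given that it rejects two known pathway inhibitors. The T37A/T46A/S65A/T70A reporter can still gain puncta when mTORC1 is inhibited, probably through other 4EBP1 sites, so the 19 remain candidates. This may not hold in every system, so check your mutant line with DMSO and 250 nM Torin1 for 12 hours. If puncta rise, drop that filter.

Puncta also depend on reporter concentration and cell shape, which 12 hours of mTOR inhibition can change, so check your existing images. If cell area falls, rescore as the fraction of fluorescence in puncta. If brightness rises, compare cells at matched intensity, since some compounds boost expression from the reporter's promoter. Then plot wild-type against mutant responses, each relative to its own DMSO wells, using the two inhibitors to show where real hits lie. A smaller mutant response alone does not prove specificity, because that line may have less room to rise.

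I would reorder the four that passed, one annotated inhibitor as a benchmark, and the best five or so that resemble it. Test about 10 nM to 10 µM in both lines at two and 12 hours, alongside 250 nM Torin1. Direct inhibitors should start raising wild-type puncta early and may raise mutant puncta too, while slower hits may act indirectly.

Let blots for endogenous phospho-4EBP1 T37/46 and phospho-S6K T389 decide, and run all 23 if you have leftover stock. For future counter-screens, use a mutant that cannot bind eIF4E (Y54A/L59A), which starts diffuse and makes true aggregation obvious. If you also want an always-on control, change all 4EBP1 serines and threonines to alanine and confirm that it scores equally high with and without Torin1.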